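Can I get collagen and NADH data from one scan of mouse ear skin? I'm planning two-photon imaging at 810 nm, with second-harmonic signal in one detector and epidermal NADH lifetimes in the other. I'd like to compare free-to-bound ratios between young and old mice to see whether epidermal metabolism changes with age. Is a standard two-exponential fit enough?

You could end up reporting metabolic aging when what differs is the mix of fluorophores. In monolayers of newborn human keratinocytes, the same cells read about 1 ns at 725 nm and about 1.5 ns at your wavelength, however convincing the fit looks. Keratin, which decays in about 1.5 ns, may well be landing in the "bound" component. That evidence comes from culture, so test your skin directly.

At both ages, step the same epidermal fields through 725, 750, 780 and 810 nm, and go back to 725 nm to check for damage. Keep power, pulse width and photon numbers comparable, and image fibroblasts too, matching buffer where possible.

If just the epidermis trends upward, you have the problem, though you haven't shown which molecule causes it. If both do, or the epidermis hovers around 1.5 ns, treat the ambiguity as interference. Consistently short values let you analyze conventionally at 725–750 nm, even though steady contamination could remain.

For affected skin, try a separate NADH scan at one wavelength within 720–750 nm, below the upturn, detecting around 470 nm. It isn't a proven fix, so publish the ratios as apparent and back any age effect with an independent metabolic assay.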